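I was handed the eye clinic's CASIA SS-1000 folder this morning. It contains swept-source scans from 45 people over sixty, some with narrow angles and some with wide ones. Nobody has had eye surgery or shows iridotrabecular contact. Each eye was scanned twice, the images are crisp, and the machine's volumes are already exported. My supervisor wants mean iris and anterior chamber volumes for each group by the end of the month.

My first instinct is to average the duplicates and summarise by group. But both scans will share the same bias, because the software tends to drop the shadowed iris root and the pupil margin where it meets the lens. I should expect the iris to read about 3-3.5 µL low and the chamber only about 1% high.

So I will edit every slice in both groups. The root comes first, extended to the ciliary body junction, since peripheral omissions cost the most volume. Next come the pupil margin and the outer border of the posterior pigment epithelium, then the true angle apex and the front of the lens. After a colleague reviews my lines, I will calculate V ≈ (π/N) Σ(A × r) across the 2N halves of N slices, with A the outlined area and r its centroid's distance from the scan axis.

A shrinking iris, or a chamber shifting beyond a few percent, means I recheck. The expected gap may differ with our software version, so I will record our own.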